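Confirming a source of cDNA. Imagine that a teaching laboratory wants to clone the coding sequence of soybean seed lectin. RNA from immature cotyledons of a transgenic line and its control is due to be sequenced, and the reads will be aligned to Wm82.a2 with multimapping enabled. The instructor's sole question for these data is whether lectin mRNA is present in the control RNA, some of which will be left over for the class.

This task needs only an ordinary transcript lookup. Such alignments require extra care when differential expression hits are counted or sorted into functions, because ribosomal DNA annotated as genes can crowd one side of the list. The instructor, however, is simply detecting one known protein-coding message, and no list enters into that judgment. Open the control alignments at the lectin gene and confirm that well-matched reads span its coding sequence. If they do, use the leftover RNA to make cDNA. If they do not, choose another preparation.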